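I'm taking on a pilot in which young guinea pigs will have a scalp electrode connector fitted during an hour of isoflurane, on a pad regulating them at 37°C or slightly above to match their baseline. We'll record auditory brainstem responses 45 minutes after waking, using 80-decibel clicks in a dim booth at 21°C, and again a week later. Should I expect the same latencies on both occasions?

The first recording comes shortly after an external control is taken away. Being awake doesn't show that every internal control has resumed, and a quantity left briefly undefended can wander far enough to alter whatever depends on it.

For me that quantity is body temperature. Nerve conduction and synaptic transmission slow with cooling, so chilled animals should give longer latencies on the first day. I might read the later shortening as recovery from surgical injury, or use a slow first recording as my normal baseline.

What I know comes from rats. Despite being held at 37°C under isoflurane, they can cool to roughly 34.5°C about 45 minutes after waking at 21°C, without any test drug. The anesthetic's fast washout doesn't save them, probably because they go on losing heat through the skin while making too little. Guinea pigs may differ in both depth and timing, so longer first-day latencies are only my working expectation.

To settle it, I'll implant loggers in advance, sample every five minutes through 24 hours, and record the booth's air temperature. I'll put the cages half over a 37°C mat for about six hours, including the recording period, and compare latencies only when each animal's core temperature matches its own baseline on both days.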